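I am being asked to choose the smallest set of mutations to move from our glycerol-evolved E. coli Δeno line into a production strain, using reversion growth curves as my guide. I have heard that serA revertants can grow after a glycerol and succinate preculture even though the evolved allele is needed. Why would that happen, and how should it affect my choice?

Those growing cultures carry new serA mutations. The likely explanation, though unproven, is that glycerol favors suppressors even with succinate available, letting them multiply before the assay. Taking their growth at face value would make me omit an allele the production strain needs.

The remedy works in this background whatever the mechanism. I'll preculture on xylose plus succinate, expect at least five days without revertant growth on glycerol, and read the whole serA sequence of any exception. With the parent growing and viable revertants flat, evolved serA goes into the build.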